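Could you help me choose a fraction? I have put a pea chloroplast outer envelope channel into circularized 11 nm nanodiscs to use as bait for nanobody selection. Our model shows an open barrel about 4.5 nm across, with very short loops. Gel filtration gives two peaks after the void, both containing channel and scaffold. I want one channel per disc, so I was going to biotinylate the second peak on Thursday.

Save both, but provisionally choose the first. Two barrels span your entire 9 nm bilayer. Because the belt cannot lengthen, the second barrel replaces roughly 50 lipids, which can leave a compact oval that elutes later. It may even run alongside single-channel discs made with a smaller scaffold, so such a standard cannot settle the matter.

Before biotinylating, image each peak separately by cryo-EM and count the barrels in the class averages. Direct evidence for this reversed order is narrow, so let those counts decide which pool becomes your bait.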